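A pharmacologist would naturally assume that cells with a weakened DNA-methylating enzyme are simply more sensitive to drugs that remove methylation. Yet with scarce, truncated DNMT1, a silent gene can also be awakened by drugs that leave its methylation untouched. The altered enzyme probably fails at a second job, recruiting other repressors.

A microbiologist might likewise treat Zymomonas lacking the catalytic part of ATP synthase as a blank for that enzyme. When starved, however, the mutant also makes ATP poorly by other routes, for unknown reasons, so subtracting its signal can exaggerate the synthase's share. Both alterations remove more than their labels announce.

Worked case.

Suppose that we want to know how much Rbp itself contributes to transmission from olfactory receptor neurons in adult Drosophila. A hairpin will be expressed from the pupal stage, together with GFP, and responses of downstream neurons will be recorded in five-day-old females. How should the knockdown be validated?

Here too a defect will be assigned to the one thing deliberately removed, although whatever depends on it may also have gone. The hairpin corresponds to the truncation or deletion, and Rbp's partners to the functions presumed intact. Their loss would inflate Rbp's apparent role.

In larval motor neurons, Rbp RNAi roughly halves unc-13 mRNA and lowers cac and Rim, possibly through coordinated regulation. Olfactory neurons may differ, but checking Rbp and predicted off-targets cannot tell us. Sort the GFP-positive cells and measure all four transcripts against two stable references, using a non-targeting hairpin with the same driver and insertion site as the control. Accept a partner as preserved only if its confidence interval excludes a meaningful decrease. If one falls, confirm by staining, and restore it before assigning Rbp a share.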